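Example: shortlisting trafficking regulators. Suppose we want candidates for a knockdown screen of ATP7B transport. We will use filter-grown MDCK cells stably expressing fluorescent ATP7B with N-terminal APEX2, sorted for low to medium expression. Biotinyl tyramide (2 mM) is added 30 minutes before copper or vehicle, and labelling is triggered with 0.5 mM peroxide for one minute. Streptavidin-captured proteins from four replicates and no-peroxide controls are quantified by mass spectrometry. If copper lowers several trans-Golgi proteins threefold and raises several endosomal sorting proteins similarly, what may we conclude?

The obvious reading is that copper moves ATP7B away from the trans-Golgi network and into endosomal compartments, bringing it near sorting proteins that are worth testing by knockdown. APEX2 labels its close neighbours during the one-minute pulse, so the two conditions provide snapshots of the transporter's surroundings.

This could be undone if the tag misdirected ATP7B, since we would then be cataloguing the neighbours of a misplaced protein. The concern is reasonable because the N-terminal region carries copper-binding sites and targeting information. However, a fusion trapped in the endoplasmic reticulum would mainly label proteins there, and one unable to respond to copper would keep much the same neighbours after treatment. Neither would readily give a threefold fall in several trans-Golgi proteins together with a similar rise in endosomal ones. That is the behaviour expected of normal ATP7B, and selecting low to medium expression also limits spillover into inappropriate compartments. The same fusion is present in both conditions, and a general change in labelling efficiency would push both sets of proteins in the same direction.

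The straightforward reading therefore holds. We may conclude that copper shifts ATP7B from a trans-Golgi towards an endosomal neighbourhood, and shortlist the sorting proteins that rise consistently across the four replicates and exceed the no-peroxide background. Proximity makes them good candidates, and the knockdown screen will establish which are needed for transport.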